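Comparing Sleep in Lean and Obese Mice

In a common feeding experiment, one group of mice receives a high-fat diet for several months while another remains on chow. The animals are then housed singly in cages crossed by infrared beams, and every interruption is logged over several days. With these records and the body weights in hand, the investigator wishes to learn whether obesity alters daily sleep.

Measure sleep with EEG/EMG. Scoring 40 seconds without a beam break as sleep is reasonable in lean mice, but can erase the extra hour or two that obese mice sleep daily. Cutoffs of 20, 30 and 50 seconds also fail, so a consistent null result offers no reassurance. Diet can also change sleep without a matching change in movement. Report each mouse's beam counts as locomotor activity, by light phase and two-hour bin. The evidence covers only male C57BL/6J mice, so check any proxy against simultaneous EEG in each group and phase.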